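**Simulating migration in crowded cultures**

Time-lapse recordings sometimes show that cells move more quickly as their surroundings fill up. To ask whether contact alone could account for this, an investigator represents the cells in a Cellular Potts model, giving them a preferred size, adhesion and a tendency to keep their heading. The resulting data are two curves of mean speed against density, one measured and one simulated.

The customary test is to overlay the curves, but agreement can arise because simulated cells disintegrate and interpenetrate, escaping obstruction. Neither area nor perimeter terms guarantee cohesion. Before interpreting the curves, count each cell's connected components, respecting periodic boundaries. Then repeat all densities with a connectivity constraint as the sole alteration, checking that isolated cells remain realistically motile. The trend can invert. An increase that is lost once cells stay intact should be treated as numerical, and one unaccompanied by growing directional persistence deserves particular suspicion.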